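Macrophages can pile up on the glass beside a frozen section of embryonic mouse brain. In life, some of the brain's macrophages, a type of immune cell, cling to the walls of its fluid cavities. With no tissue around them, they shift during preparation, so the walls appear sparsely populated.

A thin brown film can likewise float away from a freshly coated filtration membrane placed in water, probably because contact with the support was too loose. The resulting leak could be mistaken for chemical decay. In both cases, handling removes something from a surface, and its absence invites a false explanation.

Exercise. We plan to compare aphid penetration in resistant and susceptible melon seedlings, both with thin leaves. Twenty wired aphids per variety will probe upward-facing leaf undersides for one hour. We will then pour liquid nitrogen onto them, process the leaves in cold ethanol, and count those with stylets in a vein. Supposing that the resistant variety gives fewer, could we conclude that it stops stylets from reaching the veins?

Solution. The count depends on an exposed object keeping its place through a rush of liquid. Wherever that is required, what remains reflects strength of attachment as well as what was originally there. The aphid is equivalent to the macrophage or coating, and the leaf to the wall or support. Direct nitrogen tends to dislodge it and withdraw its stylets, so penetration is undercounted. If grip differs between varieties, unequal losses could imitate a barrier. The conclusion is unsafe.

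Use the blade as a shield. Attach leaf and wire to a rotating holder, let the aphid take hold, and turn it to hang underneath. While recording, pour on the opposite face, then cover immediately with powdered dry ice. Only a third to a half of attempts will retain stylets even so, and an empty leaf must not count as failed penetration. Compare visible tip positions alongside the waveforms, allowing forty to sixty freezes per variety for twenty specimens, plus a margin for dissection.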